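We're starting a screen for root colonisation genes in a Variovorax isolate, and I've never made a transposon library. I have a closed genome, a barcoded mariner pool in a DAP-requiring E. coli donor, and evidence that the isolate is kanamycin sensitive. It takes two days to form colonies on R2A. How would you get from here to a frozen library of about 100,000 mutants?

I'd run a small pilot mating, then scale up the best condition. First find the lowest kanamycin concentration that suppresses a dense recipient inoculum on R2A, trying 25, 50 and 100 µg/ml.

Grow a whole donor aliquot to mid-log in LB with kanamycin and 300 µM DAP, avoiding single colonies so you keep barcode diversity. Grow Variovorax to late log in R2A broth. Wash both twice, mix at donor to recipient ratios of 1:1 and 4:1, and put about 10⁹ cells on each filter on R2A plus DAP. Mate at 28 to 30 °C for six hours or overnight. Plate dilutions on kanamycin R2A without DAP, alongside each parent alone, and count after three to four days. Check about 20 colonies by PCR for the transposon and absence of backbone. If yields are poor, try a richer mating medium, then a vector with different promoters. Before adding more donor, check recipient survival against a donor-free filter by plating on plain R2A, since excess donors can kill recipients through repeated mating.

Next, pool enough matings for about 130,000 colonies. Freeze the mixture in glycerol, titre a thawed aliquot, and spread 3,000 to 5,000 colonies per 150 mm plate, fewer if they're mucoid.

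Scrape, mix thoroughly, and grow for two or three doublings with kanamycin to dilute out donor. Freeze plenty of single-use 1 ml aliquots at OD600 1 in 15% glycerol at −80 °C. Save pellets for TnSeq, and map barcodes to insertions before starting plant experiments. Allow about a month, plus sequencing.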